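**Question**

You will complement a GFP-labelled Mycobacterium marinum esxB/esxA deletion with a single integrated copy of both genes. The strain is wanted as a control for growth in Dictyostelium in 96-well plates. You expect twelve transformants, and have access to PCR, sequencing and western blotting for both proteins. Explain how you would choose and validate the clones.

**Model answer**

The clones could be ranked by how much product they make, but are wanted for a process far downstream of that product. Such processes often reach a limit, beyond which differences upstream stop showing. In mice immunised with a protein densely coated in a chemical tag, for instance, tag-specific B cells dominate so completely that deleting a gene which restrains dominance changes almost nothing.

Here the outcome with a limit is intracellular growth. If a trace of EsxA brings it there, clones that look entirely different on a blot will grow alike, and demanding a strong band will eliminate useful ones.

A complement can indeed restore roughly wild-type growth with no detectable EsxA, probably because so little is required. The evidence is narrow, so each clone needs testing. I would exclude only those with wrong integration, a mutated insert, an intact native locus or poor broth growth, and name two or three of the remainder before infecting. I would run these with wild type and mutant, at similar starting loads, for about 72 hours at 25°C, at least three times. Clones that reproducibly outgrow the mutant and approach wild type pass, whatever their blots show.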